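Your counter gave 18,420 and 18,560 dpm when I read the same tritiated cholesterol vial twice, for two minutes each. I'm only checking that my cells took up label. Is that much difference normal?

Yes, that's completely normal. Your readings differ by 140 dpm, or about 0.8%, which is what you'd expect from the randomness of radioactive decay alone.

At a typical tritium efficiency of 40 to 50%, two minutes gives you roughly 15,000 to 18,000 actual counts. The standard deviation is the square root of that number, or about 0.8% for each reading, so two reads of the same vial will often differ by 1% and occasionally by 2%.

Call it about 18,500 dpm. Background is usually only a few tens of dpm, so provided this vial holds lysate or extract from washed cells, they've clearly taken up label and there's no need to count again. If you'd like percentage uptake for your notes, scale the reading up to the whole well and divide by the dpm you added. Otherwise, carry on with the experiment.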